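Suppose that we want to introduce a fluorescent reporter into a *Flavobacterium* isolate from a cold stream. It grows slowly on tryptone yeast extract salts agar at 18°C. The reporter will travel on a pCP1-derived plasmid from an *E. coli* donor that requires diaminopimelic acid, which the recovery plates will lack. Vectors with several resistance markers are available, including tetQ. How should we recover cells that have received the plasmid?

Donor overgrowth is the obvious concern, but this donor cannot multiply without its supplement.

The weaker link is that growth on a drug will be used to identify altered cells, although nobody knows what unaltered cells do on that plate. Whenever a selection lets some of them through, it yields colonies whether or not the procedure worked. If they emerge when successes are expected, they look convincing.

Here the unaltered cells are the stream bacteria themselves, which donor counterselection leaves untouched. Any that grew would inflate the apparent transfer, and a lack of fluorescence might then be blamed on the reporter.

There is a specific reason to check. In the related *F. psychrophilum*, tetracycline on this medium can yield hundreds of recipient colonies by days 6–7, even with a plasmid-free donor. Replacing tetQ with aac(6′)-aph(2″) gives real transconjugants in 3–4 days on 10 µg/mL gentamicin, without that background. The cause is unknown, and tetracycline works in some other *Flavobacterium* experiments, so neither outcome can be assumed for our isolate.

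Choose the marker by testing it. Mate the isolate with the plasmid-free donor and plate on a range of concentrations of each drug, at the real cell density, for the full incubation. Adopt a condition that stays blank, and repeat that control beside the real mating. Score both daily, pick while the control is clear, restreak beside the parent, and confirm the plasmid by extraction.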